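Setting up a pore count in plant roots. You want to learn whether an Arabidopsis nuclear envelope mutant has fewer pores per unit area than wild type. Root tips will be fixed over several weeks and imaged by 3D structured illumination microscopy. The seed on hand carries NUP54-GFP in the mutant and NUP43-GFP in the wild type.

Risk: A direct comparison cannot separate genotype from marker. Fixed fission yeast imaged by this technique gives reproducibly different counts depending on the nucleoporin tagged, with no settled explanation. Whether roots do so is uncertain, so design for the possibility.

Main remedy: Cross the NUP43-GFP insertion into the mutant. Process the matching wild type in every session, using the same root zone, cell type, cell cycle stage and detection settings. Convert counts to pores per surface area, divide by the session's wild-type mean, and present the ratios from all replicates.

If crossing must wait: Obtain wild-type plants with each tag and grow, fix and image them together on three days. Regard the tags as comparable under those conditions only when the daily density ratios depart from one, and from each other, by much less than the effect of interest. Failing that, maintain separate baselines.

Before reporting: Closely packed pores can be undercounted with any tag. Measure total nuclear fluorescence per area in the unreconstructed data, and if it holds steady while counts fall, leave pore loss out of your conclusions.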